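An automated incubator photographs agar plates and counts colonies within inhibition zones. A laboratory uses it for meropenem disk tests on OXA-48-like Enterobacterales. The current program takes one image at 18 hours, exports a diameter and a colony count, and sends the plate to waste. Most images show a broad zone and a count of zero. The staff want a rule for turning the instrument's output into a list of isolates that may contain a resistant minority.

Change the program so that it keeps each plate and images it again at 40 hours. The reason follows from how a count is produced.

A camera registers a survivor only after it has multiplied to some detectable number of cells, N. With a lag L and a doubling time d, this takes roughly t = L + d × log₂N. If detection needs about a million cells, that is 20 doublings, so every extra half hour per doubling delays detection by ten hours. Drug stress can lengthen both L and d. A zero at 18 hours thus fits either an empty zone or colonies still too small to see, and must be exported as undetermined.

Waiting also gives meropenem time to decay, so the controls must wait just as long. The procedure follows.

1. Load Mueller–Hinton plates bearing a 10 µg meropenem disk and, ideally, one with 10 µg meropenem plus 5 µg avibactam. Include a susceptible strain.
2. Image after 18–20 hours at 37 °C. Assign susceptibility categories from these diameters alone, reporting an absent zone as resistant.
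3. Image at 40 hours and review the pairs by eye for sparse new colonies.
4. Reject and repeat the run if the susceptible strain's zone is no longer clear.
5. Compare the disks. Colonies confined to the plain meropenem zone suggest dependence on an avibactam-sensitive enzyme. This inference does not apply to metallo-beta-lactamases.
6. Flag discrete colonies in either image as positive once their species matches. Assign screen-negative only to zones clear at 40 hours. Export the times, with carbapenemase status in its own field.

This reasoning does not prove that 40 hours is optimal, and minorities below about one in 100,000 cells may escape detection. Enzyme may also destroy drug locally. To confirm a flag, promptly compare colony and parent minimum inhibitory concentrations and perform population analysis profiling.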